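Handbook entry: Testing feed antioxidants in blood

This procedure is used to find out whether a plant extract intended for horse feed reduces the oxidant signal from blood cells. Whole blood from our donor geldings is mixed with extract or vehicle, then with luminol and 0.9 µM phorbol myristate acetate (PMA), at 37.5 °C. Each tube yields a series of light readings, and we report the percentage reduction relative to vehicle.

The light arises when oxidants from stimulated neutrophils react with luminol. In horse blood it crests at around 50–60 minutes, compared with 10–15 in several other mammals.

1. Measure every 5 minutes for a minimum of 90 minutes. A 30-minute run ends during the rise, where an extract that only delays the signal appears to reduce it.
2. Pilot both vehicle and extract tubes, continuing until both decline, because the expected timing is thinly supported and extracts might shift it.
3. Repeat that pilot after changing species, PMA concentration or temperature, since each may move the crest.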